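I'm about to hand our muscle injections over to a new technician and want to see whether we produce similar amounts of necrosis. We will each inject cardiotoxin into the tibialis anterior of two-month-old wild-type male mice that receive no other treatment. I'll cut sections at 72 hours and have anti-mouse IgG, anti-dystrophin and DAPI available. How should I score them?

Most people would begin by calling every IgG-filled fibre necrotic, and for your comparison that is right.

I would advise differently for Atg16L1 hypomorphs, which have reduced autophagy. At 72 hours, their healthy-looking fibres away from the lesion widely contain IgG and mislocalised dystrophin, though no one has put a figure on the pattern. By day 6, IgG is absent there and dystrophin lines the membrane again, which suggests survival. You would list those fibres apart and withhold judgement until you had compared day-6 tissue with uninjured mutants. Your animals are untreated young wild-type males, and they don't develop that leaky zone.

Have someone code the slides so that you cannot tell who injected each muscle. Stain them together, sample the same levels along each muscle, and set the IgG cutoff on uninjured tissue. Express positive fibres as a percentage of the whole cross-section, treating each mouse as one replicate.

Go ahead with the standard count, and compare your mean and spread with the technician's.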